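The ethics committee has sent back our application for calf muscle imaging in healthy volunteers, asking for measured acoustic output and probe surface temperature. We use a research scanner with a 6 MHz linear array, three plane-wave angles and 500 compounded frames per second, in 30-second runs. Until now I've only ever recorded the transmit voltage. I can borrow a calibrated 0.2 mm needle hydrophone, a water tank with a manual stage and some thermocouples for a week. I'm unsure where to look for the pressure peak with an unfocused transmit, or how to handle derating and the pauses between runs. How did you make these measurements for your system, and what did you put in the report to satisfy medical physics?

I'd search in degassed water around the elevation lens focus, then scan depth and both transverse axes, including near the probe. Check all three angles at maximum study voltage.

Derate by 0.3 dB/cm/MHz (1.8 dB/cm) before choosing maxima. MI is derated peak negative pressure in MPa divided by √6. Calculate Ispta using all 1,500 pulses per second, taking no credit for pauses.

Measure lens temperature in still air and on a tissue phantom, running for 30 minutes.

Report MI (limit 1.9), derated Ispta (720 mW/cm²), thermal index (ideally below 1) and temperature (50 °C in air, 43 °C on a phantom starting at 33 °C), against FDA guidance and IEC 60601-2-37. Include settings, calibration, uncertainty and your voltage cap. Send medical physics this plan before borrowing the equipment.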